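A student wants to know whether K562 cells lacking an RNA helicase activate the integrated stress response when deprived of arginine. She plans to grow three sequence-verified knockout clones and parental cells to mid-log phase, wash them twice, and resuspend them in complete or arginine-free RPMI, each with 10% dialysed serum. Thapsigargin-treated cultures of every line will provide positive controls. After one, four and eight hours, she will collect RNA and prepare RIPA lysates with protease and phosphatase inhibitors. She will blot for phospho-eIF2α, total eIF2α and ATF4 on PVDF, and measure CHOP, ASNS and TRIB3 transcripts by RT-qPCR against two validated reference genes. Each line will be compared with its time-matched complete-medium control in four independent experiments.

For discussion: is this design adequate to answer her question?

Amino acid withdrawal only works if the cells really lose access to the nutrient, so I begin with where K562 cells might still obtain arginine. Ordinary serum would supply it, but she uses dialysed serum and washes twice. Some cells make arginine from citrulline, but standard RPMI contains none, and dialysis removes most of the serum's contribution. Protein breakdown could soften the shortage, although I doubt it could sustain rapidly growing cells for eight hours.

Next I ask whether the usual readouts suit this leukaemia line. They require a functioning pathway with room to rise above baseline, and BCR-ABL signalling may raise basal stress, as might losing a helicase. Pelleting and resuspension can also disturb the cells. However, each line has its own time-matched control with the same handling and serum, and thapsigargin shows whether the markers can still rise. Thapsigargin acts through PERK, whereas arginine shortage acts through GCN2, so it cannot validate the starvation itself. The starved parental cells do that job.

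I also wonder whether she could miss or misread a response. Phosphorylation of eIF2α can be modest and transient, but she samples early, uses phosphatase inhibitors and measures the total protein. The later samples suit ATF4 and its target transcripts, and RIPA should extract nuclear ATF4 adequately. Arginine withdrawal also inhibits mTORC1, and helicase loss could alter ATF4 translation directly, so ATF4 alone would be ambiguous. Measuring steps both above and below it helps reveal such uncoupling. The reference genes are validated, and three clones make a clonal peculiarity unlikely to dominate. Proving which kinase is responsible would take more work, but she is asking only whether the response activates.

I would tell her to go ahead as planned. I am fairly confident that the risk of a misleading answer is low, because these cells should experience real starvation and the existing controls cover the plausible alternative explanations.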